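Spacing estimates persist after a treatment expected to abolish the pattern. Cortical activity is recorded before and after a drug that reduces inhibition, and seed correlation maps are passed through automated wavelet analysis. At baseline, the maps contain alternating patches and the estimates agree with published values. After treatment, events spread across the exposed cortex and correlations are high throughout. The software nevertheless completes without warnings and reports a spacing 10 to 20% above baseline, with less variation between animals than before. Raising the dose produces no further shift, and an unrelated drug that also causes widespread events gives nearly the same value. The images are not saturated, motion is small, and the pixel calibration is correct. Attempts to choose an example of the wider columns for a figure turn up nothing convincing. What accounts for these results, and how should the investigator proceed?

The drug has most likely abolished or masked the modular pattern, and the reported spacing comes from the analysis itself. A wavelet routine picks the best-fitting scale whether or not anything repeats. A nearly uniform map, once masked, is a plateau whose edges can pull the fit toward long wavelengths. Masks, filters and search range are similar across experiments, which explains the reduced variation, the lack of dose dependence and the agreement between unrelated drugs. Columns that had really widened should be visible in the maps.

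The quickest check is to fill each animal's mask with a constant correlation and repeat the identical fit. If the pipeline subtracts the mean, use smooth, nonperiodic simulated global events with realistic noise instead. Compare real and null spacings within each condition using a paired test, reporting both and the confidence interval of their difference. A treated value that matches its null provides no evidence of columns. The investigator should also reanalyze both conditions with a smaller mask, and with the filter cutoffs and search range shifted by about 30% each way. Baseline estimates should stay roughly constant, while artifactual ones will follow whichever setting determines them.

Matching the null leaves open whether modules survive beneath the widespread activity. To find out, regress out the global signal, or examine event onsets and smaller events, and compare the resulting maps with the same animal's baseline. Surviving modules should appear in the same places and replicate across independent halves of the data. Process simulated global events identically, because global regression introduces negative correlations of its own.

From then on, spacings should be compared only when both conditions depart from their nulls and pass a test of modularity, such as a trough and secondary peak in the spatial autocorrelation that exceed the 95th percentile of the simulated controls. For maps that fail, spacing cannot be established. The treatment is better described by modularity strength, event area, correlation against distance and dimensionality, with event counts matched between conditions.

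If the checks come out as expected, the finding is that reducing inhibition replaces or masks modular activity with widespread synchrony. The figure should show maps before and after on the same color scale. Any real change in spacing is best sought at lower doses, where patches remain visible.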